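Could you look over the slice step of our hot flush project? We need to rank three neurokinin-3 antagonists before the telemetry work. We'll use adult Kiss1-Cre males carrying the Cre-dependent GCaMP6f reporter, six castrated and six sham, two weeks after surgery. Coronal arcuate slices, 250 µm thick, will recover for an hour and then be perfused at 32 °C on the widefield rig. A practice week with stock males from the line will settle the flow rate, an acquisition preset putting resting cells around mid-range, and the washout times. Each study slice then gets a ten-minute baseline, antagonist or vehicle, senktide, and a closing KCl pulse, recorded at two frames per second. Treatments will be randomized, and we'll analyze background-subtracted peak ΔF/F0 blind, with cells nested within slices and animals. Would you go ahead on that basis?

The weak point is the acquisition preset. Resting cells at mid-range leave only about twofold headroom, while GCaMP6f can brighten severalfold with senktide. Widefield background will dilute that rise, so saturation is not certain. However, your stock males are presumably intact, and castration, besides modeling steroid withdrawal, makes arcuate kisspeptin neurons more active. Those cells may start brighter and reach the camera's ceiling sooner than anything you see in the practice week.

Clipping would make a partly blocked response resemble the vehicle response, compressing the differences among antagonists, and a higher F0 would make castrated cells appear less responsive. Blinding and background subtraction cannot recover the lost signal. The KCl pulse could even reassure you falsely, since it would hit the same ceiling.

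Other side effects worry me less. Castration raises Kiss1 promoter activity, but with a conventional reporter, expression no longer depends on that promoter once Cre has acted. Senktide can desensitize its receptor, but each slice sees it only once, and KCl comes too late to disturb the measurement. The excitation light causes some bleaching, which vehicle slices share. Lipophilic antagonists can linger in tubing, though your washout trials and randomization should limit that bias. Two frames per second is ample for a sustained senktide response.

I would go ahead once the preset has been set from the brightest responses. Include a couple of males castrated two weeks earlier in the practice week, and lower the exposure or illumination until their senktide and KCl peaks stay below about 70% of full scale in the raw pixels, with resting cells still measurable above background. Then lock those settings for both groups.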